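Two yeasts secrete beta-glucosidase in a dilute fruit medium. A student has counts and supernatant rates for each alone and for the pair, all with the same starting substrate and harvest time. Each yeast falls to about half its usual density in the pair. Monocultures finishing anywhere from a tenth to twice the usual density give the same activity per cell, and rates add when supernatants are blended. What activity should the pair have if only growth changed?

A species at density n contributes n times its activity per cell. When accumulated enzyme plateaus with density, that second factor varies, and borrowing it from a monoculture misleads. Here it is constant across a range that includes the coculture counts, so ordinary per-cell scaling is right.

Let c be monoculture activity divided by monoculture density. Each yeast contributes cn, and because rates add, the expectation is P = c₁n₁ + c₂n₂ at the coculture densities. With both populations halved, expect about half the summed monoculture activity.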